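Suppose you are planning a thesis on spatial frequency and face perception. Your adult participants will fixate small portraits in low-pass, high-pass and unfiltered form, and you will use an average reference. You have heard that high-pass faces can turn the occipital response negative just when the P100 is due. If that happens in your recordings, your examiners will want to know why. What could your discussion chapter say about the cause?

You can state firmly that such faces can produce a negative peak at O1, O2 and Oz. For the cause, you have two possibilities to offer. Fine detail may evoke an early occipital negativity that overlaps the P100. Or the P100 may be weak, leaving a dip that reads as negative against the average reference. Seeing the reversal doesn't tell you which is right.

Fortunately, you can measure properly without settling that. Write PO7 and PO8 into your plan as the sites for every condition. Then, because results differ between labs, find out what your own participants do. Draw each condition separately at Oz, O1, O2, PO7 and PO8, right through the N170, and confirm that each has a positive peak where you intend to measure.

Why separately? Because positive and negative voltages cancel. Collapse the conditions and the reversal can vanish from view, while your script goes on reporting an occipital maximum that is no P100. Mixing occipital and lateral electrodes invites the same cancellation, and removing only Oz leaves two affected sites behind.

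Next comes timing. Labs disagree about whether the high-pass P100 is earlier or later than the others, and smaller or larger, so bring no ranking with you. A clear positive peak ahead of the N170 counts. Begin with 60 to 140 milliseconds, and if any peak touches or passes the boundary, widen that one window for all conditions. Where a condition has no positive peak even at the lateral pair, don't report its maximum as a P100.

Now, if your plots do show occipital negativity alongside lateral positivity, write this: "High-pass faces elicited a negative occipital peak, which may reflect an overlapping response to fine detail or a weak P100 seen against the average reference. We measured all conditions at PO7 and PO8, where each showed a positive peak."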